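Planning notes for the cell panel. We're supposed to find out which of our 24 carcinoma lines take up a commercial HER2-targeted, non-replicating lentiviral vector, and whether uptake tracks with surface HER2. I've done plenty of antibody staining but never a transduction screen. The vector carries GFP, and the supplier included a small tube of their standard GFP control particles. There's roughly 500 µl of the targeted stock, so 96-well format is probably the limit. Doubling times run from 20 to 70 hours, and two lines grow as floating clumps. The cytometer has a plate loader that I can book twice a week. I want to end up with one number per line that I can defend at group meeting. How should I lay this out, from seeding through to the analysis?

Use log10(targeted titre on each line ÷ targeted titre on a fixed HER2-high reference line) as your number. Show the control alongside without dividing by it. It probably uses VSV-G, which enters some lines poorly, so dividing would inflate their scores. Confirm its envelope, and that the core and promoter match.

1. Pilot both vectors on the reference and a HER2-negative line, using about 50 µl of targeted stock. Freeze the rest in single-run aliquots.
2. Seed about 10,000 cells per well the day before, avoiding edge wells. Dissociate the two floating lines just before transduction, and count a spare well of every line.
3. Give three doses of each vector, plus replicate background wells (untransduced or, ideally, dose-matched envelope-free particles). Using 3, 1 and 0.3 µl across 24 lines in three independent runs takes about 310 µl. Dilute the control according to the pilot, and put both pilot lines on every plate.
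4. Skip polybrene, which can increase nonspecific entry, and change the medium the next morning.
5. Read at 96 hours with a viability dye, filtering clumpy samples. Stain parallel untransduced wells for HER2, ideally with calibration beads.
6. From wells with roughly 1 to 30% GFP, calculate m = −ln(1 − fraction positive), then titre as starting cells × (m − background m) ÷ virus volume. Dilute further if saturated, and report undetectable lines as upper limits.

Keep lines where either vector reproducibly exceeds background, since they can evidently report entry. Mark double negatives as unresolved, and if possible retest with another broad envelope using a different receptor.

Plot the mean score against HER2 and use Spearman correlation, with one point per line. Keep the raw titres handy, and check whether doubling time explains any outliers, since the score also reflects steps after entry. Blocking a few positive lines with a competing HER2 binder, including any that failed the control, would be your best evidence of specificity.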